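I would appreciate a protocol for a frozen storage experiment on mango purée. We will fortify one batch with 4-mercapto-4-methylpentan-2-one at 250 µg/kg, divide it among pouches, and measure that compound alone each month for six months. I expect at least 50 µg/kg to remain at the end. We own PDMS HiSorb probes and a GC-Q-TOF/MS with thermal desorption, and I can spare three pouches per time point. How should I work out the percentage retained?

The first choice for most people would be the PDMS probes already on the bench, with standards made in purée. That is what I would use too.

I would advise differently for methanethiol, which steel-cored probes can miss in mango purée even after spiking at hundreds of µg/kg. There I would start with a thin film and a glass-jacketed PDMS stir bar, and check recovery because experience varies between labs. Your sole analyte is a heavier thiol that the probe measures throughout your expected range. The probe is also generally more repeatable, which helps when following a gradual decline.

1. Set aside unfortified purée from the same batch, and freeze enough for standards at every time point.

2. Measure three pouches immediately after fortifying them to establish the starting concentration.

3. Before each session, condition the probes as the manufacturer directs and run a blank to check for carryover.

4. Thaw three pouches in the same way each month. Weigh 3 g from each into a 20 mL vial, add internal standard, and seal it.

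5. Make fresh standards in the reserved purée at 25, 50, 100, 200 and 300 µg/kg, and include an unspiked vial.

6. Expose a probe in each headspace for 120 minutes. Use one temperature, such as 40 °C, for all samples and standards.

7. Desorb and analyze with your normal program, running the vials in random order.

8. Fit the ratio of analyte area to internal standard area against concentration, allowing for any signal in the unspiked vial, and convert each pouch's ratio to µg/kg.

9. Calculate retention as 100 times the monthly mean divided by the starting mean, and report the spread among pouches.

Run the whole six months on your existing probes.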